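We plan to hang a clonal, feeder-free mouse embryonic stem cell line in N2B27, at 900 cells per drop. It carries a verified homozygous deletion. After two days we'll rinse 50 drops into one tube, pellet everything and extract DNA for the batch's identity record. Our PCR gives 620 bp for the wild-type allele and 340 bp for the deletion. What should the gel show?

A wild-type band from feeders is the obvious concern, but your line grows without them.

The other thing I notice is that you measure the sample in containers, which says little about how the cells inside have grouped. Expectations about grouping can fail between media and vessels. Although drops with serum and LIF give one aggregate each, N2B27 drops at your density typically give multiple unequal ones, for reasons still unknown. Anyone assuming 50 matched aggregates would count too few and imagine them too large.

That error needs aggregate number or size to enter the answer, however, and neither enters yours. You are lysing everything together, and a cell has the same genotype in a small aggregate as in a large one. Expect the 340 bp band alone, and run the extraction and PCR as planned.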